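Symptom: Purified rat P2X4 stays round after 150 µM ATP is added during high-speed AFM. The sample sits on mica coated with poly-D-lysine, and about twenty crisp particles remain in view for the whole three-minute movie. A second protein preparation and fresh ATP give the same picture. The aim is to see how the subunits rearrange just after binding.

Replace the coated support with KCl-treated bare mica before trying more ATP. Polylysine gives crisp pictures but can stretch a response of seconds into minutes, so working receptors look dead. A higher dose leaves that attachment in place.

1. Soak freshly cleaved mica in 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Exchange into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Leave out calcium to see the wider lobe separation.
3. Let the protein settle for about 30 minutes, then rinse lightly.
4. Add light-protected caged ATP to 200 µM. Scan at two frames per second before and through a calibrated UV flash.
5. Accept that particles move. Track and align about ten, then average them at matching times without imposing symmetry.

Confirm that UV alone does nothing and that washout reverses the change. Restricted motion and ATP trapping are both unproven explanations, and pH or ATP delivery may contribute. Use receptors in a supported bilayer as an independent check.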